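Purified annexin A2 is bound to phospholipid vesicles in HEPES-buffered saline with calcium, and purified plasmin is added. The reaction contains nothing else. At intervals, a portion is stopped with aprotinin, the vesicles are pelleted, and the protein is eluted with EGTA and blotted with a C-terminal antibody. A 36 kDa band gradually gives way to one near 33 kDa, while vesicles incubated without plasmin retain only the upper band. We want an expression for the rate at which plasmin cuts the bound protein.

Every component of this reaction is defined, and plasmin is the only protease supplied. That determines how many terms the rate equation needs.

Begin with how the lower band forms. A cut near the N-terminus leaves a core that still binds membranes and still carries the antibody's epitope. If F is the amount of full-length protein, and substrate is well below saturation, independent cleavage routes add:

dF/dt = −(kp + kc)F

Here kp describes plasmin and kc describes any chymotrypsin-like activity. Their likely cutting sites are about five residues apart, so both products can occupy one apparent band, whose growth reports only the sum.

On endothelial cells cultured in serum, kc can be the larger term, probably because the serum carries such an enzyme. Blocking either route leaves the other running, and preserving the protein calls for chymostatin together with α2-antiplasmin.

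These vesicles have met neither serum nor cells, and the protein stays whole without plasmin. We can therefore set kc to zero and integrate:

F(t) = F(0) × exp(−kp × t)

The ordinary analysis follows.

1. Measure both bands at each time, using exposures within the linear range, and subtract background.
2. Check that their summed signal stays roughly constant. A falling total would suggest further digestion or loss from the vesicles.
3. Calculate the intact fraction as f = I36/(I36 + I33), where I is band intensity. This assumes that both forms are recovered and detected equally well.
4. Plot ln f against time and fit a straight line. The negative of its slope is kp.
5. Repeat at several plasmin concentrations. If kp rises in proportion, divide it by the active plasmin concentration to obtain an apparent second-order rate constant.

The lower band can be assigned to plasmin as it stands, and adding chymostatin would serve no purpose.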